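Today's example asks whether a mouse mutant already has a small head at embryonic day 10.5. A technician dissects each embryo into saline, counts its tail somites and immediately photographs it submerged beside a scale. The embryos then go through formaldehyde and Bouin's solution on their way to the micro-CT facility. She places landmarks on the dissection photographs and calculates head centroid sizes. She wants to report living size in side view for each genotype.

Numbers like these come from marking the same anatomical points on each image, summing their squared distances from their centroid, and taking the square root. They describe the specimen at the moment the image was made. So ask what had happened to the tissue by then.

Had she landmarked the scans, it would already have been through Bouin's, which can reduce such heads by 26–27% in linear size, beyond the 10–20% people tend to allow. We would then divide by roughly 0.735, checking that factor against fresh specimens because experience varies among labs. Even formaldehyde–glutaraldehyde, with losses of only about 2–8%, would leave us asking whether shape had survived scanning in air.

Her landmarks, however, sit on photographs taken straight after dissection. Nothing done to the embryos afterward can alter those pictures, and dividing by 0.735 would inflate her answer by about 36%.

She therefore proceeds in the ordinary way. She converts pixels to millimeters, reports the centroid sizes as measured, and compares genotypes while accounting for somite stage and litter.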